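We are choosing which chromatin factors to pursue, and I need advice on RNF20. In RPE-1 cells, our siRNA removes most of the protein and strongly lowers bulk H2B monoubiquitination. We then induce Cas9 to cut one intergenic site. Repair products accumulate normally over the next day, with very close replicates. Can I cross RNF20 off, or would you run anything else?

Keep it for now. Leftover RNF20 could serve a single break even while global ubiquitination collapses, and close replicates cannot exclude that.

Measure RNF20 and ubiquitinated H2B by ChIP next to the cut, from before induction through late repair, alongside identically transfected non-targeting cells. Calculate the knockdown-to-control occupancy ratio from IgG-subtracted percent input wherever the control is clearly enriched, and normalize ubiquitination to total H2B.

Even weak or delayed recruitment leaves the question open, so repeat with a degron if you see it. Cross RNF20 off only if repair stays normal with local function suppressed throughout.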